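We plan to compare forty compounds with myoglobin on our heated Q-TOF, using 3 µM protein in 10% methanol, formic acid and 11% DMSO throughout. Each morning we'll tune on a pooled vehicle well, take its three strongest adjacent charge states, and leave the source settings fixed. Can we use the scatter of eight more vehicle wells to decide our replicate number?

Preselected peaks are a risk when they come from one solvent and are used in another, because the signal may move and leave only a noisy edge. For example, 5–15% DMSO can lower the charge of acid-unfolded protein, by two to three near 15%, for all its low volatility. The probable cause is compaction, and as labs' findings are mixed, it needs checking locally.

Your morning tune already does that check. A vehicle well has the same 11% DMSO as every sample, so there is no change of solvent, and any shift is already present when you choose the peaks. Go ahead with those three states, take the standard deviation of their sum across the eight wells, and use it in your usual power calculation.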